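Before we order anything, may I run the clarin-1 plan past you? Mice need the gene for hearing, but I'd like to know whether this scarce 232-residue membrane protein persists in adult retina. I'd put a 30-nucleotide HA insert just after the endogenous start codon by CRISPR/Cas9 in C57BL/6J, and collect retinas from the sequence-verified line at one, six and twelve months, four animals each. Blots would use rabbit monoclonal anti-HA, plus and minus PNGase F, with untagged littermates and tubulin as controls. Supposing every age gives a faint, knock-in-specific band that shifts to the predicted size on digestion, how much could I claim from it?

A band absent from untagged littermates ties the signal to your allele, and its shift to roughly 27 kDa with PNGase F fits N-glycosylated clarin-1. Faintness is what I'd expect from a scarce protein under its own promoter.

Might the tag impair function? Possibly, but your question is whether the protein is present. To mislead you, ten added residues would have to make an otherwise absent protein accumulate in retina for a year. The insert is in frame, the native regulatory sequences remain, and glycosylation shows that the product enters the secretory pathway. A damaging tag would more likely lower its abundance, which wouldn't undermine a positive result.

So with four animals per age agreeing, you could claim that clarin-1, detected as an endogenously tagged protein, is present and N-glycosylated in mouse retina at one month and persists through at least twelve months. Which cells make it and what it does there are separate questions. I'd go ahead and order.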